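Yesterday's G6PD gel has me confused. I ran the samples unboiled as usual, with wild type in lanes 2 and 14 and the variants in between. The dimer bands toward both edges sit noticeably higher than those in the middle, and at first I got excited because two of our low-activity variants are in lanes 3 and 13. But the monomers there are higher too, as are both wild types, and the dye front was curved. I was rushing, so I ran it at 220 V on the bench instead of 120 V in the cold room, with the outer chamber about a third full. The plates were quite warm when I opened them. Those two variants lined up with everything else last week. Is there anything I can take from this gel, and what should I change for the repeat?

The gel smiled from overheating, with the warmer middle running faster. Both wild types shifted too, so there's no evidence that those variants migrate differently. You can see which samples contain dimer, but don't use the percentages, because heat can dissociate it.

For the repeat:

1. Go back to 120 V in the cold room with fresh, chilled buffer.
2. Fill the outer chamber to the maximum mark to draw heat from the plates.
3. Move those two variants to the middle, beside a wild type, so lane position can't mimic a shift.
4. Load sample buffer in the outermost and any empty wells.

If the front still curves, drop to 90 V and check for an inner chamber leak.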